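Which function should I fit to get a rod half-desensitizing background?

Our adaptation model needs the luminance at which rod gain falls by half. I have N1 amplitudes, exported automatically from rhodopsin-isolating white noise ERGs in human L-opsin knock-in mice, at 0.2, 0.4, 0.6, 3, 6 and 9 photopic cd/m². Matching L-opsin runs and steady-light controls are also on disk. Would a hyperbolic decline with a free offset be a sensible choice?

Best answer: Decide which points belong in the fit before choosing a function. Your upper three backgrounds fall within roughly 2.5 to 10 cd/m², where rhodopsin stimulation can yield a sign-reversed cone waveform almost as big as the directly driven one. Software will export its trough near 40 ms as N1, although it corresponds to an inverted P1. Your offset would then absorb a false floor and bias the half-gain estimate.

Return to the impulse responses, computed against pigment excitation. For each one that stands above the steady-light noise, calculate signed r against the 0.2 cd/m² rod trace and against the matching L-opsin trace multiplied by −1. Confirm the better match by eye.

Remeasure amplitude and latency only where the rod shape survives, and fit those points. Present reversed levels apart, since substituting zeros would also distort the fit. If only three backgrounds remain, collect more dim ones before fitting three parameters.

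Reports from other labs are mixed, so let your own comparisons establish whether a cutoff is needed and where.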